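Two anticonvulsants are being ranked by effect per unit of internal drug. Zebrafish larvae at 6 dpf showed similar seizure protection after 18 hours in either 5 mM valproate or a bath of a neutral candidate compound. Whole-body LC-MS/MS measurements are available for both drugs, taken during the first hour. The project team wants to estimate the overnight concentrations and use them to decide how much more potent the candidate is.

Extrapolating the early rise toward bath levels could overstate overnight valproate more than tenfold, exaggerating the candidate's advantage.

The reason follows from the mass balance. Drug enters at a × B, where B is bath concentration, and leaves at b × C. Integration gives C(t) = (aB/b) × (1 − exp(−bt)), provided a and b never change. Nothing requires a/b to equal one, and living larvae need not keep either coefficient fixed. Whenever bC exceeds aB, the level falls.

For valproate, allow for a few percent of bath at one hour and about a third of that overnight, close to the five-minute level. A neutral compound may take up proportionally more and lose less, so the errors need not cancel.

The denominator must therefore be measured when protection is scored. Assay both drugs at 1, 3, 8 and 18 h, pooling six or more larvae on each of three days. At equal, submaximal protection, apparent relative potency is C(valproate, 18 h) / C(candidate, 18 h). This ratio does not establish potency in the brain. Evidence for the decline is inconsistent, so verify it with these samples.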